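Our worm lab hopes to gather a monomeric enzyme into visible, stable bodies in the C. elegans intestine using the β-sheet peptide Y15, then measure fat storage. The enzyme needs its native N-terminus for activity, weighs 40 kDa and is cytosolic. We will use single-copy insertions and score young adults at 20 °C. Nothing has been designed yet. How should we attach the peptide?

With one end of the protein unavailable, the natural move is to hang the new module from the other and stop translation there. But a few residues at a free end are in a different setting from the same residues within a chain, and they don't always do the same job.

For you, that would make Y15 the extreme C-terminus. On superfolder GFP in mammalian cells, this gives weak assembly, for reasons not yet understood. If your enzyme behaves similarly, normal fat stores could persuade you that clustering has no effect when little clustering occurred. One cargo is a slender basis for predicting another, especially in worms, so treat this as something to test.

I would build enzyme, linker, Y15, HA, stop. The trailing HA restores assembly in the GFP case, and another peptide may not. Compare it with the tail-free fusion at matched expression by pelleting lysates, including a central-proline tag mutant as a negative control. N-terminal tagging, normally my first choice, can serve only as an assembly benchmark for this enzyme.

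A monomer may also cluster without forming anything visible, since puncta appear to need oligomeric cargo. Supply that separately by expressing N-terminally tagged tetrameric Azami-Green as a scaffold, and check by co-precipitation that it recruits your enzyme–linker–Y15–HA.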